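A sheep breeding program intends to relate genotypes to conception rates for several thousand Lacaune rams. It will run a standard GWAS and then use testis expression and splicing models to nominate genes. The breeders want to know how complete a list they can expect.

What might the list lack? It could omit genes at recessive loci, whose signal additive coding dilutes. This happens for Brown Swiss bull fertility and is a risk to check in rams.

How could they find out? They should also test each homozygote against the other genotypes. If peaks strengthen, they should try each variant's better recessive result, signed for the alternate allele, beside additive input in S-PrediXcan and colocalization, keeping the dosage models.

What should they do with extra genes? They should simulate null traits that preserve relatedness, use empirical thresholds if P values are inflated, and pursue colocalizing survivors as candidates.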